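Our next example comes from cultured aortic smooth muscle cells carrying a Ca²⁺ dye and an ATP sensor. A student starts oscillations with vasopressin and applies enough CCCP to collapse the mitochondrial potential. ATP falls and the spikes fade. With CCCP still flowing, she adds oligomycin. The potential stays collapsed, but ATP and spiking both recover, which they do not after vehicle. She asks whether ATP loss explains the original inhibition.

You will remember that oligomycin can mislead us when it suppresses oscillations in cells with coupled mitochondria. There, closing the synthase makes the respiratory chain back up and generate reactive oxygen species, which can imitate an energy shortage. Reports of this are inconsistent, so in that situation you check your own cells, measuring oxidants and trying each drug with a mitochondrial antioxidant.

Now look at when she added it. CCCP had already given protons a free path across the membrane. Closing the synthase could create no back pressure, so that source of oxidants is absent. Notice also that the spikes returned.

We can take the textbook reading. In uncoupled mitochondria the synthase runs backwards and consumes ATP. Oligomycin stops the drain, and glycolysis replenishes the supply. She should calculate 1 − treated/initial spike frequency for CCCP plus vehicle and for CCCP plus oligomycin, then compare them across independent cultures. With ATP measured and recovering in step, she can reasonably attribute the reversible inhibition to its loss.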